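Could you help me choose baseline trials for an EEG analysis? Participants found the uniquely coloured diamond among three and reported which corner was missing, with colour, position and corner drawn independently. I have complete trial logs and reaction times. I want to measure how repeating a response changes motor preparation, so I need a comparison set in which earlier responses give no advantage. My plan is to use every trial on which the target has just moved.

Such baselines are usually justified against the preceding trial alone, which misses any benefit reaching new positions from older responses. That delayed transfer is not firmly established, so measure it first. Model reaction times with response repetition, position repetition, their interaction and colour repetition for eight lags simultaneously. Estimate the moved-target benefit separately for lag one and lags 2–8. Next, sum past response matches (+0.5) and mismatches (−0.5), discounted geometrically with age, and compare AIC under uniform, same-position-only and exponentially declining distance weights. Call your baseline neutral only if both estimates' confidence intervals exclude a meaningful benefit.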